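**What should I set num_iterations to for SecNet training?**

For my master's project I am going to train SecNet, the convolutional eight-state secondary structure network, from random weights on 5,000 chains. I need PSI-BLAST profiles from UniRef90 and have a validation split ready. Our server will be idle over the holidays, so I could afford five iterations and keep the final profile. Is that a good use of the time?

Most people run three iterations, keep the last profile and apply a sigmoid, and both the choice of profile and the transform cost SecNet accuracy. Iteration 3 alone trails the first two stacked by nearly two percentage points, and iteration 5 alone does worse still. The sigmoid loses about half a point.

Use `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, with `-out_ascii_pssm` for output. Take the first 20 score columns from each profile, which are the log-odds, and concatenate them unchanged into 40 features per residue. Don't grab the percentage columns next to them, as those set SecNet back two to three points. If a search converges early, repeat its last profile.

Spend the spare server time on a check, since different groups get different answers here. Take a subset through three iterations and train with both the usual recipe and the raw stack, using a few seeds. Compare them on the same validation proteins with a paired bootstrap. Go with the two-iteration stack unless the usual recipe beats it by more than the noise.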